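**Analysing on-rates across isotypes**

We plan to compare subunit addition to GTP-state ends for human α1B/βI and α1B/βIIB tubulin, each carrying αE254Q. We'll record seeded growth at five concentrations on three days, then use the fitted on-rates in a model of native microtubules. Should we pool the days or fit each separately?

**Best answer**

Either fit assumes that a mutation present throughout a polymer leaves its assembly unchanged. Small perturbations probably gain strength by repetition, and they needn't do so equally in different backgrounds.

With βIII, pure αE254Q raises the on-rate about 1.6-fold. I would suspect inflated rates in your isotypes too, and unequal inflation could pass for an isotype difference.

Check each against its own recombinant wild type before collecting the series. For βIII, normal growth is restored by using about 20% Q with 80% αE254N, but you must find your own ratios. Scan 5–30% Q plus both pure mutants, and seek straight growth at wild-type speed. Since that tuning largely builds in the on-rate, judge each blend on nucleation, stiffness and protofilament number. Then fit each day separately, using the blends that pass, and rest any isotype claim on the wild types.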